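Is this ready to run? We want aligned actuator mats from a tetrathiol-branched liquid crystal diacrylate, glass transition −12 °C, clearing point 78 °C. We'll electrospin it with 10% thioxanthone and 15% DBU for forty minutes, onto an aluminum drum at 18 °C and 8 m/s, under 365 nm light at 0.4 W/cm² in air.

One thing catches my eye: the structure you want is temporary until a reaction preserves it. In such processes, conditions that delay its collapse may delay its preservation even more.

Your fibers can fuse and lose orientation right up to gelation. At 18 °C that interval may be long, and you could lose material in the wash and underrate the remainder as an actuator.

For these oligomers, a warm collector can improve both fiber shape and alignment, apparently because the quicker cure outweighs the quicker relaxation. So set the drum surface near 50 °C with an infrared lamp, leaving the chamber around 26 °C. That is a starting point with only qualitative support, so spin an unheated mat too. Wash both in dichloromethane, and inspect them by both electron and polarized microscopy, since shape and alignment can fail separately.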